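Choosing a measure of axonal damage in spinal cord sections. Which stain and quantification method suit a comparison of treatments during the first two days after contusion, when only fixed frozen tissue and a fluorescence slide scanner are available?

Use amyloid precursor protein (APP) immunofluorescence, quantified as APP-positive axonal profiles per square millimetre of white matter. APP accumulates within hours wherever transport is interrupted and is prominent at one to two days. Bright swellings on a dark background also suit a slide scanner.

- Cut 14 to 20 µm transverse sections, sampling every 200 to 250 µm for about 2 to 3 mm either side of the epicentre.
- Use a C-terminal antibody such as Y188, starting around 1:500, with a far-red secondary to reduce autofluorescence from blood. Include sham and no-primary controls, and balance groups across staining batches.
- Scan at 20x with fixed exposure and plenty of focus points.
- In QuPath, outline white matter blind to treatment, excluding grey matter and haemorrhage. Apply one threshold and size filter, checked against manual counts. Use percentage positive area if swellings merge.
- Plot damage against distance from the epicentre, and compare the area under the curve, with one value per animal at matched survival times.

Co-stain for neurofilament to estimate remaining axons, because a low APP count can mean either protection or complete destruction, especially at the epicentre. SMI-32 is a useful second marker for cytoskeletal injury that APP misses, though it also labels some healthy axons. Total neurofilament alone is a poor early measure because debris still stains.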